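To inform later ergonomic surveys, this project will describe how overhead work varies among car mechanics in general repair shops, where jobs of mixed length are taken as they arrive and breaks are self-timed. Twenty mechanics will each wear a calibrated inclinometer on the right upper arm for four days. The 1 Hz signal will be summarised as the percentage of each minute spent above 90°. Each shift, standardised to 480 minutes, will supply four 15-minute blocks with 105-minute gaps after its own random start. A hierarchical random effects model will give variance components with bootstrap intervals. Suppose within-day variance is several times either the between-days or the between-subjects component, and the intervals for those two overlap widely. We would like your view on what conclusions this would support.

Imagine that our conclusion proved wrong despite perfect inclinometer calibration. We would look first at the sampling, because blocks recurring every two hours could lock onto a work rhythm. That needs a fairly regular cycle, though, and mixed jobs with self-timed breaks are unlikely to supply one. Fresh random starts also prevent us from consistently favouring one part of the shift.

We would next look at neighbouring minutes, which resemble each other because overhead tasks persist. Treating them as independent would pass some within-day variation into the between-days component. That could matter for the smaller component, so we should represent blocks in the model and bootstrap whole mechanics. But this error works against within-day dominance, so it would not explain our main finding.

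We can therefore conclude that, for minute-level right-arm elevation above 90° in shops like these, variation within a day is the largest source. We cannot rank the between-days and between-subjects components from those intervals, or claim that they are equal. Later surveys should spread observations across the shift, or record all of it, while still covering multiple mechanics and days, since those two sources remain as within-day variation is averaged out.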